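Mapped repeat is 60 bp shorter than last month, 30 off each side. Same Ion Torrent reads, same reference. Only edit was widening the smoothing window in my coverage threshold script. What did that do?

The wider window blurred each sharp coverage step into a longer ramp, moving the points where it crosses your threshold. If the cutoff is above the midpoint between single-copy and repeat coverage, both crossings move inward, giving the symmetrical loss you see. The repeat itself hasn't changed.

For a centred moving average, each edge shifts by the increase in window width times how far the cutoff sits above halfway, as a fraction of the step. For example, with doubled coverage and a cutoff at 1.8 times baseline, widening by 100 bp takes 30 bp off each side.

Rerun with the old window to confirm, then set the threshold halfway between the measured baseline and repeat plateau, keeping the window well below the repeat length. The boundaries should then barely move with window size.

For the coordinates you report, use the unsmoothed read-start peaks, with forward reads marking the left edge and reverse reads the right. Count the 5' ends, which for reverse reads are the rightmost aligned bases. Check last month's call this way too, since the narrower window may also have shaved a little off. Ion Torrent libraries may underrepresent terminal DNA, leaving even a sharp peak roughly 75 bp inside a phage's true end. Call the positions approximate and the repeat length a likely minimum until run-off Sanger sequencing of virion DNA confirms both ends.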